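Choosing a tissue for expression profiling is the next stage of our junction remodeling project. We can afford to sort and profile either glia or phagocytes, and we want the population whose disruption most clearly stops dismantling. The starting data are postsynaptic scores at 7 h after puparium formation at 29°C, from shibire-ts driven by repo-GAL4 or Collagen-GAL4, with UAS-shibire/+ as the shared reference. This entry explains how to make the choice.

1. **Obtain a driver-only score for each line before ranking tissues.** The shared reference misses anything a driver does by itself. The repo-GAL4 stock can stall half the junctions or more unaided, whereas Collagen-GAL4 tends to stall few. These expectations have limited support, so verify both locally.
2. **Run the genotypes side by side.** Cross each driver to UAS-shibire and to the background strain, and include UAS-shibire × background. Keep them at 18°C and transfer white prepupae to 29°C together, because baselines may vary with temperature.
3. **Compare excess arrest.** For each tissue, take the experimental proportion less its higher control, with confidence limits clustered by animal. Equal raw scores can conceal very different shibire effects.
4. **Backcross or replace a high-baseline driver before rejecting its tissue.** Such a line caps the measurable excess, so a small value leaves the question open.
5. **Commit funds after a second, low-baseline driver agrees and developmental landmarks look normal.** These checks guard against stock effects and general delay. Even then, the excesses do not measure each tissue's share of the work.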